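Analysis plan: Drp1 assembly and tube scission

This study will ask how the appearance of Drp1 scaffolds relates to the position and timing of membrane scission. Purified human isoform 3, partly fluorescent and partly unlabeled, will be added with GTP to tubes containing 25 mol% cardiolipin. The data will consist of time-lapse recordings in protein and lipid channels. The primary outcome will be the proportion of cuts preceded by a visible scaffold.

Probe eligibility will be settled before imaging. An inactive probe could lower the primary outcome while unlabeled protein kept scission looking normal, so all eligibility tests will use the probe alone.

The candidates will be both terminal monomeric EGFP fusions, since each impairs Drp1, and a BODIPY-FL iodoacetamide conjugate, which can keep lipid stimulation but may aggregate. Standard Alexa 488 maleimide labeling is excluded because it effectively removes stimulation. Findings differ among laboratories, notably on the preferred terminus, so anyone following this plan should confirm the choice locally.

After solubility checks, we will measure GTP hydrolysis by malachite green and calculate S = rate with cardiolipin liposomes / rate without. Candidates with S near one will be rejected, and both rates will be reported beside wild-type values. Candidates must also stay bound to tubes that are washed after ten minutes.

If eligible, the C-terminal fusion will be imaged at 0.5 µM with 0.5 µM unlabeled Drp1 and 1 mM GTP at 25 °C. We will compare the fraction of tubes cut against unlabeled controls at matched radii below 200 nm, reducing the probe's share if cutting falls.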